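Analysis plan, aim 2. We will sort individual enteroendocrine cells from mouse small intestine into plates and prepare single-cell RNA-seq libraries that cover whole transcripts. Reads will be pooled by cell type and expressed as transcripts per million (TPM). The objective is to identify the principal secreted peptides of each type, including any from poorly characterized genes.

Excess reads in a long 3′ untranslated region can give a gene high TPM despite scarce peptide. This is established in an ant, and similar read imbalances have been seen in mice. We will therefore inspect each leader's alignments and divide its mean 3′ untranslated depth by its mean coding depth. If the ratio greatly exceeds those of well-expressed, similarly proportioned transcripts, we will also rank all candidates by aligned coding bases divided by coding length. Because that ranking may predict no better, disputed candidates will require mass spectrometry before being named principal products.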